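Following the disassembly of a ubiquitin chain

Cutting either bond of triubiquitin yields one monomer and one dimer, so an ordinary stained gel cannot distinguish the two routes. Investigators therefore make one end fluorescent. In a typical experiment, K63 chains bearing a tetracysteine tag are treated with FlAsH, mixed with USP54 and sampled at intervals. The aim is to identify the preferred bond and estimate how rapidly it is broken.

The pairing of FlAsH with USP54 is what should catch the eye. This dye impairs the enzyme, by a mechanism still unproven, so measured rates fall short and adding enzyme merely disguises the error. The remedy is to rebuild the chain with a single C-terminal cysteine on its proximal ubiquitin and couple TAMRA–maleimide there. Establish the enzyme concentration with unlabeled chains, then digest both substrates under the same conditions and compare them by Coomassie staining. Trust the fluorescent time course only when the two are consumed at similar speeds.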